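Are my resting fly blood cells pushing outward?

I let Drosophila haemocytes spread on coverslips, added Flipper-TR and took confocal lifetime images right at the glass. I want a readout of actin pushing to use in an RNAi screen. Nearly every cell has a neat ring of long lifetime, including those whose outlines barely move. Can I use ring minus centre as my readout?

Best answer: No, because that ring can form without actin. Adhesion to glass shortens lifetime by roughly 0.25 ns, so free membrane curving up at the border stands out across 1–2 µm, even at motionless or withdrawing edges.

Score the slope farther in, where pushing produces a nearly linear fall over about 10 µm. First subtract the edge-to-centre profile of similarly shaped cells treated with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Check that this mixture really stops actin movement in fly cells and leaves only the ring.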